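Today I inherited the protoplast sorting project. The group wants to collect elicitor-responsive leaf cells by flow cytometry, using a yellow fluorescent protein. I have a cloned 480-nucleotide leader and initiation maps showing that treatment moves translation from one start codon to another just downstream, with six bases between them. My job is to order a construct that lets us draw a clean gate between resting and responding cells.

I need resting ribosomes captured before they reach the fluorescent protein at the second start. Shifting the first start out of frame only diverts those that initiate there. Any that slip past will brighten my negative population.

I will therefore make two further changes together, because either alone may leave background. The first start gets a strong Kozak context, rich in adenine with a purine at −3. The gap gets a 15-nucleotide spacer of five histidine codons. Six native bases, the spacer and one frameshifting base make 22, which is not a multiple of three.

Strengthening the decoy feels risky, but elicited ribosomes can still bypass a strong start. I will retain the entire leader and omit the gene's downstream coding region. The junction must contain no new start and no decoy-frame stop ahead of the reporter.

The approach has only one leader behind it, so I will run frameshift-only, context-only and spacer-only versions alongside, with and without elicitor. Protoplast preparation can itself trigger stress responses, so I will check intact tissue if background persists.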